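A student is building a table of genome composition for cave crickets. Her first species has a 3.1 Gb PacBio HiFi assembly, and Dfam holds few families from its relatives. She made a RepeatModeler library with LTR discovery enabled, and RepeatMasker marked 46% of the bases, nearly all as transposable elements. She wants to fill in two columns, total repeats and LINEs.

**1. Is 46% ready for the table?**

No. RepeatModeler targets interspersed elements, and RepeatMasker's own tandem search targets short units. Long satellite arrays can escape both. The omission could be negligible or tens of percentage points. Evidence on its usual size is thin, so she must measure it.

**2. How does she complete the count?**

She hardmasks interspersed repeats in a copy, then runs standalone Tandem Repeats Finder on it with `2 7 7 80 10 50 500 -d -h -l 10`. She tries a maximum period of 2000 on one chromosome, keeping it if coverage grows appreciably. After converting hits to zero-based BED and merging overlaps, she calculates:

Repeat fraction = length of the union of tandem and RepeatMasker intervals / assembly length.

The added tandem bases get their own entry, and any softmask should use the same union.

**3. What belongs in the LINE column?**

She should give a range from her pipeline and an independent one, such as HiTE. Class assignments can differ substantially even when interspersed totals agree.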